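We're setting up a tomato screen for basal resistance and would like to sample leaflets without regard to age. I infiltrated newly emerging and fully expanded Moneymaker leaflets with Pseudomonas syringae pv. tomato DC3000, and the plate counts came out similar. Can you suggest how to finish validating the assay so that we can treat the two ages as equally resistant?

Your strain could be overriding a real difference. In Arabidopsis, DC3000 can conceal stronger resistance in mature leaves, probably because coronatine inhibits salicylic acid defenses. Reports are inconsistent, and tomato needs its own check.

Before pooling ages, infiltrate both with an established coronatine-deficient mutant and, separately, its parent. Verify matching initial loads. After 48 hours, calculate each strain's young-minus-mature difference in mean log₁₀ CFU/cm², with confidence intervals, and test whether strain changes the age effect. If the mutant reveals a gap, standardize leaflet age throughout your screen, however similar the wild-type counts look.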